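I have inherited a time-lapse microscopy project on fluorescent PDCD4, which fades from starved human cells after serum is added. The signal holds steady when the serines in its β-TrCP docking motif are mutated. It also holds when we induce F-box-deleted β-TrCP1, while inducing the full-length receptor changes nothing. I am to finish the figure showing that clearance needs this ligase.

What do these movies establish? One treatment removes the docking site and the other covers it, so either could exclude some other partner. The full-length control cannot settle this, since it might let go where the fragment stays bound. So far I have motif dependence.

The decisive movies need cells lacking both β-TrCP1 and β-TrCP2. I will image wild-type and mutant PDCD4 in parental, double-knockout and receptor add-back cells. Within each background, I will divide the signal with serum by the signal without it, because baselines may shift. If wild type becomes as stable as the mutant and add-back restores clearance, the motif works through the ligase here. If it still fades faster, a ligase-independent role is supported.

Using siRNA would be quicker, but leftover receptor might keep clearance going. HIV-1 Vpu is my warning, since its action against tetherin can survive knockdown, yet knockout can remove nearly all the motif-dependent part. Labs disagree on that case, and it is only one protein, so I must check our own line.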